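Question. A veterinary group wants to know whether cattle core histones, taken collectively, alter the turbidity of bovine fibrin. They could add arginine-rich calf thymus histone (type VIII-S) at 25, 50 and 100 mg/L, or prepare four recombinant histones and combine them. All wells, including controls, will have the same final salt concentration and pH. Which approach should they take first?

Model answer. Fibrin's sensitivity to salt and pH is the obvious concern, but both are matched.

A subtler issue is that one weight represents several proteins. This misleads when the weight, or its effect, is ascribed to a single ingredient. Type VIII-S is traditionally called H3 but contains mainly H4 and H2 variants, so an H3 study would overstate its dose and might blame the wrong histone.

This group, however, is asking about core histones together, and H4, H2A and H2B all belong to that target. They should use the fraction, which suits this purpose and saves four preparations. They can dose it by mass as planned, compare with histone-free clots, and report the effect of mixed core histones with the lot number.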